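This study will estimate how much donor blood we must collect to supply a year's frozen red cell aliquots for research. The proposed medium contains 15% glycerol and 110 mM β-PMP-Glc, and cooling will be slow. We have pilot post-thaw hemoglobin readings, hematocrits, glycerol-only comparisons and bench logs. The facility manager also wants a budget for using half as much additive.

First, separate the pilot results by time and temperature between mixing and cooling. Around 5–10 minutes at room temperature makes this additive protective, whereas icing or immediate freezing can put recovery 10–20 points under glycerol alone. Pooling these would distort the collection target.

Because that window has limited support, confirm it against matched controls and fix it for production. Then divide the intact cells required by the fraction recovered under that handling.

Budget for 55 mM only after freezing cells at that concentration. Interpolation is unsafe because half strength can be worse than no additive.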